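DIAP1, a protein that protects cells from death, becomes scarcer in developing fly wings when TOR growth signalling is overactive. Because the regulator Yorkie drives its gene, Yorkie appears inhibited. Yet direct transcriptional reporters remain steady, and the protein is possibly lost through a separate, death-promoting response.

An indirect measurement has several inputs, and a perturbation with wide effects may change one that nobody intended to test.

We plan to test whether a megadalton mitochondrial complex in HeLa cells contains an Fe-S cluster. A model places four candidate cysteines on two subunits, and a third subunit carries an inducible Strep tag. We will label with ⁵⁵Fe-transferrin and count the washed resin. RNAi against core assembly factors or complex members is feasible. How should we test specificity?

Resin counts, like DIAP1, have more than one input: they reflect both clusters and stray iron. Removing the core factor ISCU2 would, like activating TOR, affect the unintended one. The mechanism and direction are particular to this system. Depleted cells import excess iron, which probably aggregates in mitochondria and contaminates the resin, so a real cluster could be declared absent.

Be prepared for ISCU2 depletion to raise counts. Results differ among laboratories, and a pilot measuring lysate iron and control-resin counts should show whether yours is affected. Base the test on depleting the two candidate ligating subunits. Give two transfections three days apart, begin labelling on day three, induce bait on day four, and harvest on day six. Verify comparable lysate ⁵⁵Fe per milligram and blot for bait and partners. Specific counts, divided by input protein, should exceed those of an unrelated tagged mitochondrial protein and fall toward them after depletion.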